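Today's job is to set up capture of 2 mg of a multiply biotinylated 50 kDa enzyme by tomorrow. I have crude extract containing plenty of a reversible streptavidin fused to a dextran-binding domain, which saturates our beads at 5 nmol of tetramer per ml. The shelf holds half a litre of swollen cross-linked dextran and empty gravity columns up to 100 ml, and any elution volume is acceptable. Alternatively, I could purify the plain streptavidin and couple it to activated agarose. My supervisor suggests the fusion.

What would count against the fusion? Such resins can saturate at so few ligands per ml that amine-coupled agarose holds about twice the target, despite using each ligand less well. That matters when bed volume or column number is restricted. I can pour whatever bed I like, so that restriction is absent. I am short of time, and the fusion purifies and immobilizes itself from extract in one step. I will use it.

I plan to run at half saturation so that detached ligand can rebind, giving 2.5 nmol/ml. With two usable sites per tetramer and an assumed efficiency of 0.75, capacity is 2.5 × 2 × 0.75 × 50 ÷ 1,000, or about 0.19 mg/ml. Loading to 80% allows 0.15 mg/ml, so 2 mg needs just over 13 ml. I will pour 15 ml.

Since the efficiency is only a starting guess, I will first overload a small column for 30 minutes, subtract the flow-through and wash protein from the input, and check recovery in the eluate.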